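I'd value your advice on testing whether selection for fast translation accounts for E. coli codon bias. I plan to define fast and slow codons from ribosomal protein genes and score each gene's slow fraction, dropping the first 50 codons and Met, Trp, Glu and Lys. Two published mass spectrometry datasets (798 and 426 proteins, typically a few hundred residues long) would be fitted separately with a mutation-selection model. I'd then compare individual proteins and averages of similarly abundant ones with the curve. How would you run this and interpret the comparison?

I'd run it as planned, and expect the slow fraction to fall with abundance, with bin averages following the curve more closely than individual proteins. Leave the ribosomal genes out of the fit, since they defined the classes, and use a binomial likelihood on each remaining gene's counts.

Are single genes long enough to score? A 300-residue protein leaves roughly 200 codons after your exclusions. At a slow fraction of 0.3, the standard error is about 0.03, whereas weakly and strongly expressed genes should differ by a few tenths. So the counts are ample for placing genes along the trend. A typical gene within about 0.06 of the curve is unremarkable, while widespread larger departures point to abundance measurement error or influences the model omits. Averaging 25 genes cuts the counting error to roughly 0.006, making systematic misfit easy to see.

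If both datasets follow the curve with similar parameters, that supports selection that strengthens with expression, as the fast-translation hypothesis predicts. The remaining scatter tells you how much gene-to-gene variation abundance leaves unexplained.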